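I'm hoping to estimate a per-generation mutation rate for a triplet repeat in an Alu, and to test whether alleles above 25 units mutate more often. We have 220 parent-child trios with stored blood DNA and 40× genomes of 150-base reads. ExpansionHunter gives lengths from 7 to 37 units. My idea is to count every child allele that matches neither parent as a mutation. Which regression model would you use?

Remeasure the alleles before fitting anything. Longer alleles leave fewer reads that cross the entire repeat, and Alu flanks make those reads harder to place. In this setting, short-read calls can conflict with long-read amplicons in over half of people carrying longer normal alleles. Errors that rise with length would mimic the very effect you are testing.

Amplify the locus from unique flanking sequence in all three members of every trio. Include consistent-looking families, since a missed allele can pass for homozygosity. Note the gel bands, purify the products, and collect roughly 3,000 spanning nanopore reads each. Keep the basecalling model and TRGT repeat boundaries identical across generations, as a model change could shift counts by more than a one-unit mutation. Confirm a subset by capillary sizing, covering long alleles and candidate mutations, and examine individual reads for stutter and dropout.

Use the genomes' SNPs to trace transmitted haplotypes. You can then fit a logistic regression of mutation status on validated parental length, provided enough events remain to support one.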